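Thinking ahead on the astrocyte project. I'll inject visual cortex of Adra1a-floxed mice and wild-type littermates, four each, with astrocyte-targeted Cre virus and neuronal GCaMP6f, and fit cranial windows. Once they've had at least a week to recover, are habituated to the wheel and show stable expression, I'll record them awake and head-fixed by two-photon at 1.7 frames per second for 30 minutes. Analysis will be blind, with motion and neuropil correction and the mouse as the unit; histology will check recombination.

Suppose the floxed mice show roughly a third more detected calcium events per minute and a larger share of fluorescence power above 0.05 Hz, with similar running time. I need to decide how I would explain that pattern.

Sampling at 1.7 Hz gives a frame about every 0.6 seconds, so some brief GCaMP6f transients will be missed and close events merged. Both genotypes face the same limitation, however. Creating a one-third difference from unchanged activity would require a substantial genotype-specific change in transient shape or brightness, for which there is no particular indication. The 0.05 Hz boundary also lies far below the 0.85 Hz Nyquist limit, and most aliased power would still land above it.

Cre leakage into neurons could misassign the effect, since some cortical neurons express Adra1a. It would need to be appreciable, and the planned histology can address it by scoring recombination in neurons as well as astrocytes. Similar running time makes locomotion an unlikely explanation, while viral exposure and surgery are shared by both groups.

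The likeliest explanation is that astrocytic α1A-adrenergic signalling normally restrains nearby neuronal activity. With the receptor removed, noradrenaline recruits less of this brake, so calcium events become more frequent and faster fluctuations make up more of the signal. The two measures may reflect the same underlying change, and they describe calcium activity rather than spike rates or fast cortical rhythms. The astrocyte-to-neuron messenger remains unidentified.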